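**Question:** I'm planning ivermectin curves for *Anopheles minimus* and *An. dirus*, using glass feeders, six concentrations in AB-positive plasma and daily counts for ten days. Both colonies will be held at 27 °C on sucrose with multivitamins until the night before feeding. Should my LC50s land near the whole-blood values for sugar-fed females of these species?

**Best answer:** Your assay and its reference differ in how the dose is delivered and how the animals are nourished. Such differences can pass for differences in susceptibility, because they may show only when a drug is present.

Expect a high LC50 for *An. dirus* and a low one for *An. minimus*. At the same concentration, plasma kills fewer of the first and more of the second than whole blood does. Those directions are unexplained facts about each species. Extended vitamins also raise the *An. dirus* value, so you could wrongly suspect resistance.

For comparable numbers, add one part of your plasma dilution to 99 parts fresh blood, and don't try rescaling both curves by a common factor. Limit vitamins to the first 48 hours after emergence, as 5% syrup in 5% sucrose, and use 10% sucrose afterwards. This seems to reduce background deaths, and should leave you close to the sugar-fed LC50s.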